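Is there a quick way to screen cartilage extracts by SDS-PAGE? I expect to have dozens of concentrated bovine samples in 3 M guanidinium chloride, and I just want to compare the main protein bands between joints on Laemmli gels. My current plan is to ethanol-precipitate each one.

You might avoid all those precipitations. Direct loading works for abundant fly nuclear matrix, despite guanidinium precipitating SDS, but cartilage needs a trial.

Take a cartilage-like protein mixture without guanidinium. Prepare four lanes: untreated, untreated at half load, spiked to 3 M, and spiked then ethanol-precipitated. Boil in sample buffer and use 80 V until aggregate appears and dye penetrates the stack. Stop the power, flush, replace the buffer and finish.

Score only Coomassie bands that fade at half load. If the spiked lane equals the full untreated lane, run your salt-matched extracts that way. If not, use whichever treatment resembles it more.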